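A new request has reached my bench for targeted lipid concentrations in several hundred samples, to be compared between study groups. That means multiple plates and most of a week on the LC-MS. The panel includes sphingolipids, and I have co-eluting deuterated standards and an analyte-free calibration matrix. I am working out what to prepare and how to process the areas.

I am tempted to calibrate once and trust the labels, but even an exactly matched pair can change its response ratio over a week. My concentrations would inherit the slope's percentage change.

I will reserve wells for a full curve on every plate, fit each separately with 1/concentration weights, and compute (ratio − intercept)/slope from the closest acceptable curve in time. I will also shuffle the groups and intersperse six pooled controls per plate. I cannot know beforehand which lipids will drift, so I will combine curves only if both slopes and controls stay steady.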